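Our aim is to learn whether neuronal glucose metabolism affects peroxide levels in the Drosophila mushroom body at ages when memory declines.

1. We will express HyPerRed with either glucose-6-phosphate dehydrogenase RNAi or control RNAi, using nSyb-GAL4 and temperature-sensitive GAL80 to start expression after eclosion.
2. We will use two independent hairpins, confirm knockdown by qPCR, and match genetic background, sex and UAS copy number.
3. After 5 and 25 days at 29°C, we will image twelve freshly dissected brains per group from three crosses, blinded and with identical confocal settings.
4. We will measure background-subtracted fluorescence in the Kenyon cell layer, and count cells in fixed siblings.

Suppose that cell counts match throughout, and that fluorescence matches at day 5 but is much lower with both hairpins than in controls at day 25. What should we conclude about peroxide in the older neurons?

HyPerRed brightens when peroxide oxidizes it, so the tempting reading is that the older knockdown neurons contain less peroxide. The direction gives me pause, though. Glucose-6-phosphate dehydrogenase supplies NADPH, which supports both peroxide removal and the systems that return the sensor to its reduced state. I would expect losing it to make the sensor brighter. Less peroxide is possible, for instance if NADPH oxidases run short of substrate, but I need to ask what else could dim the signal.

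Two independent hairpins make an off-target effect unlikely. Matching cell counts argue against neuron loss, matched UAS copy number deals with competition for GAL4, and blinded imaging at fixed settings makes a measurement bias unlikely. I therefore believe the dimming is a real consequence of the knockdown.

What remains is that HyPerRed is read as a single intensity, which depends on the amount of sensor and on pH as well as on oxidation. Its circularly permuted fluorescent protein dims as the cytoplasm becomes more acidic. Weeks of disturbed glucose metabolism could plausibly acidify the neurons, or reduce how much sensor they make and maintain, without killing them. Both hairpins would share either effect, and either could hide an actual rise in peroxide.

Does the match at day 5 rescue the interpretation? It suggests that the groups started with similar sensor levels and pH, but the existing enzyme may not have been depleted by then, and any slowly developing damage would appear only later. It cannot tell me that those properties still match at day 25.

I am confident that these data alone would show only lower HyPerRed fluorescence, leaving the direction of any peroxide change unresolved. Before reading anything into its brightness, I need to ask whether the older knockdown neurons still contain a working sensor. HyPerRed is a protein with reactive cysteines, and it has spent weeks in cells that may be short of reducing power. It could have been damaged or lost, in which case the most stressed neurons might look the darkest. Correcting for pH or expression would not show that it can still sense anything.

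I would therefore draw no conclusion about peroxide yet, and challenge day 25 brains of every genotype with a reductant and then, after washout, saturating peroxide. If all groups are clearly above background and respond, placing each resting signal within its own range removes the dependence on sensor amount and much of the effect of a steady pH difference. If the knockdown brains stay dark or barely respond, I would report peroxide as unmeasurable at that age. I would also stain the fixed siblings for 4-hydroxynonenal, which reports oxidative damage without relying on the sensor, although it does not measure peroxide itself.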